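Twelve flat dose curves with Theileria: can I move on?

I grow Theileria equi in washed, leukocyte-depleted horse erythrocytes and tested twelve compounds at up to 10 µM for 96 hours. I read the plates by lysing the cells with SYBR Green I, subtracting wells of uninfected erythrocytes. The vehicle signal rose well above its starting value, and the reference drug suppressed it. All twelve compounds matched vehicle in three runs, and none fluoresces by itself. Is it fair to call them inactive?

Best answer: Yes, at the concentrations and exposure you tested.

The time to distrust a flat Theileria plate is when the signal reports growth of transformed leukocytes. Those cells can proliferate normally for days despite a substantial loss of parasites, so a negative result leaves antiparasitic activity undecided until someone counts the parasite nuclei.

You are working in mature erythrocytes, which have no nuclei and do not divide. With the leukocytes removed and the background subtracted, your rising SYBR Green signal comes from parasite DNA. You have therefore already measured the parasite, and the ordinary reading applies.

Using your corrected values, calculate percentage inhibition as 100 × (1 − treated signal / vehicle signal). Show the mean and variation across the three runs, with the reference drug beside them. Don't force a fit through flat data. Report "no detectable inhibition of T. equi growth in erythrocytes over 96 hours; IC50 above 10 µM."

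Keep the claim to the blood stage, since that is what you cultured, and go on to your next batch.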